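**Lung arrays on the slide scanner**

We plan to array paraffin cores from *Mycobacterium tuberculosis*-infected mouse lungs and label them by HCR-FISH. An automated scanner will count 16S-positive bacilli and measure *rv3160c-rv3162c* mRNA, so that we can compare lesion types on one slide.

Scanners count only labeled cells. In mouse lung sections, heat retrieval alone misses bacilli, whereas envelope pretreatment reveals more and permits operon mRNA detection.

Treat rehydrated 5 µm sections with 100 µL volumes containing 200 U SUPERase·In, at 37°C unless specified.

1. Target the capsule with 1 µg/mL amylase and 1:1000 pullulanase (pH 5, 1 hour).
2. Loosen lipids with 1% SDS (room temperature, 15 minutes).
3. Digest proteins with 10 µg/mL proteinase K (pH 7, 10 minutes), then 30 U achromopeptidase (pH 8.5, 40 minutes).
4. Permeabilize with 0.2 M HCl (2.5 minutes).
5. Target mycolates with 1 mg/mL trehalose dimycolate hydrolase and 1.5 mg/mL lysin B (pH 8, 2 hours).
6. Cleave peptidoglycan with 10 mg/mL lysozyme (pH 7, 1 hour).
7. Loosen crosslinks in Tris-EDTA (95°C, 15 minutes), then cool gradually.

The benefit varies among laboratories, so before purifying esterases, try your routine enzymes on a spare array section with probes for 16S, a known expressed mRNA and a negative control. If only rRNA labels well, process the arrays as above.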